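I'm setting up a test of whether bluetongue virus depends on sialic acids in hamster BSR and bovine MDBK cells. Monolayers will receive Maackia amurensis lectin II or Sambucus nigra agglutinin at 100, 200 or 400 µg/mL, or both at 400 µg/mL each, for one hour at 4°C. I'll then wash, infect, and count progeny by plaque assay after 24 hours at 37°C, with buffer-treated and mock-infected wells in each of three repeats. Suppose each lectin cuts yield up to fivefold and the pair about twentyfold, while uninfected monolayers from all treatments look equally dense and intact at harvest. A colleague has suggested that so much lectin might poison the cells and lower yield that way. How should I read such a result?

Lectin-treated and buffer-treated wells share the chilling, washing and infection, so those effects should cancel. Lectin that stays bound and enters cells on warming is unique to the treated wells, making toxicity a fair question, especially at a combined 800 µg/mL.

For cell loss to explain the result, however, roughly 80% of productive cells would have to disappear with one lectin and 95% with both. Equally dense, intact uninfected monolayers exclude anything close to that. Exposure is also brief and cold, with unbound lectin removed.

A subtler possibility is that cells remain attached but make less protein. Sambucus nigra agglutinin is related to ribosome-inactivating proteins, although it is only weakly toxic to intact cells. Suppression severe enough to cut yield five- to twentyfold would probably cause some thinning or rounding over 24 hours, particularly in fast-growing BSR cells, and this mechanism would not explain the Maackia effect. Appearance cannot exclude a modest contribution, but it is an unlikely main cause. Adding lectin after virus entry would test it directly if needed.

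The result is best read as evidence that bluetongue virus uses sialic acid-bearing glycans to infect both lines efficiently, with poisoning an unlikely explanation. The stronger combined block is consistent with contributions from both α2,3-linked and α2,6-linked sialic acids, although the pair also doubles total lectin. It does not establish an absolute requirement, and because bound lectins can obstruct neighbouring molecules, neuraminidase treatment would be the natural confirmation.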